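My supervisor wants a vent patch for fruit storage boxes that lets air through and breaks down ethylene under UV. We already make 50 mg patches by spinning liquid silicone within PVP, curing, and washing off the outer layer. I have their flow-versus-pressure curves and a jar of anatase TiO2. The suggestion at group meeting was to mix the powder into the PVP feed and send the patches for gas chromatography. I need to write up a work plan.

What bothers me is the timing, because the powder would sit against silicone that has not yet crosslinked. With ZnO, that arrangement can produce handsome fibers that collapse into an almost gas-tight layer when the PVP goes, leaving only around 1 wt% particles. Poor curing or mixing between layers might be responsible. I don't know whether anatase behaves likewise, so I will treat it as a risk to test.

My main route will be to finish the fibers before they see any powder. I will spin with clean PVP feed onto a mesh kept at 100 °C, continue heating at 100 °C for 24 hours, and remove the shell by rinsing three times in ethanol.

For attachment I will borrow the ZnO conditions as a starting point. They call for 0.1–0.35 mg/mL in isopropanol and a supply of about 4–14% of the patch's weight. That is 2–7 mg for our patches. Mass divided by concentration gives the volume, so at 0.2 mg/mL I need baths of 10–35 mL. Much heavier dosing invites aggregates. The patches stay on their mesh, sit immersed for two hours under 5 mW/cm² of 365 nm light, and are then rinsed and dried. I must confirm that anatase actually stays on.

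I can spin one small batch the way the group suggested, too. Either way, I will judge only fully washed patches, using microscopy for fused fibers and the flow rig for permeability. Several fresh powder-free patches will go alongside, or I might mistake ordinary spinning variation for a particle effect.

Chromatography has to wait for those results. A closed film could still consume ethylene at its surface while failing as a vent. Once I have open patches, I will pick the minimum loading that removes enough ethylene relative to a bare patch under the same lamp. Any claim about keeping dust out needs another test, since the alcohol baths remove static charge.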